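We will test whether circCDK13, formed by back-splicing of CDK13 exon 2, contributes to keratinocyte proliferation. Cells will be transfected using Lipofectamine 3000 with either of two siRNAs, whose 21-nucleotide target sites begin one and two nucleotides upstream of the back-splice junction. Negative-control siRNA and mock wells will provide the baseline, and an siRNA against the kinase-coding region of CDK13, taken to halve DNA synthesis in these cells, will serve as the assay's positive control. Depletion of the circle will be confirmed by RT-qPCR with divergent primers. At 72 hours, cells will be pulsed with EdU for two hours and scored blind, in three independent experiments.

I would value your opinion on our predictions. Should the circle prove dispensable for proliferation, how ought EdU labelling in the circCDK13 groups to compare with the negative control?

Your prediction depends on whether these siRNAs can distinguish the circle from linear CDK13 mRNA. Ordinary siRNA design relies on the target sequence being absent from other transcripts. A circle shares all its sequence with its parent, and only the join is unique, so a selective siRNA must straddle that join substantially, usually with about ten bases on each side.

Your sites begin just one and two nucleotides upstream. The remaining 20 and 19 nucleotides therefore match the start of exon 2, which is also present in the linear mRNA. Because the guide binds antiparallel, the circle-specific bases lie opposite its extreme 3′ end, at positions 20 and 21, where pairing contributes very little. The seed at positions 2 to 8 and the cleavage site between 10 and 11 pair perfectly with the linear transcript. To spare that transcript, one or two terminal mismatches would have to block silencing, and they are very unlikely to do so.

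Your checks would not expose this. Divergent primers would confirm loss of the circle while saying nothing about the mRNA. Agreement between the two siRNAs would also be falsely reassuring, since they are nearly the same sequence and share the flaw. Meanwhile, your positive control establishes that losing linear CDK13 reduces DNA synthesis in these cells.

Even if the circle is dispensable, I would expect EdU labelling in both circCDK13 groups to fall below the negative control, approaching the positive control's value of about half if knockdown is similarly efficient. That could easily be misread as a requirement for the circle. Redesign the siRNAs with the junction near the centre, and confirm that linear mRNA, measured with primers outside exon 2, and CDK13 protein are unchanged. Only with such selective reagents should a dispensable circle give labelling equal to the negative control.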